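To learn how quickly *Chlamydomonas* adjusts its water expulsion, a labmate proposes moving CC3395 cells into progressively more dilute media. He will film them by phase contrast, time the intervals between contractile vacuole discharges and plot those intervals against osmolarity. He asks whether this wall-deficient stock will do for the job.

The stock is suitable. CC3395 becomes a poor choice when the aim is to record cytosolic Ca²⁺ spikes after a near-water shock, because none are detectable in it and a walled strain is needed. His measurement is the vacuole's rhythm, which is similar with or without a wall and does not depend on those spikes. Replacing the strain would therefore solve no problem for him. He should keep CC3395, time several successive cycles per cell at each dilution and proceed as proposed.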